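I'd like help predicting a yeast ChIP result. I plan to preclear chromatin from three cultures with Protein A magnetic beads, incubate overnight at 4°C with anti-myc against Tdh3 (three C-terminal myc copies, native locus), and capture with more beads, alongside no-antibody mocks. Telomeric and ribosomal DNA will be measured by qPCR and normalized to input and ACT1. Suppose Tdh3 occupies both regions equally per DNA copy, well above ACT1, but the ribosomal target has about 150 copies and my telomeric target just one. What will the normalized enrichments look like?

I'll start by following the copy number through the calculation. If each copy has the same chance of being pulled down, the immunoprecipitate contains about 150 times as much ribosomal target as telomeric target. But the input also contains 150 times as much, so dividing by input cancels that factor and leaves the fraction recovered per copy. Dividing by ACT1 recovery then scales both by the same number.

Could the abundance still distort the measurement? A 150-fold difference is about 7.2 cycles at ideal efficiency, comfortably within the usual qPCR range. Each target is compared with its own input using the same primers, so I only need the input diluted enough to keep the ribosomal reaction in its linear range. The no-antibody mock will also contain more ribosomal DNA in absolute terms, but that scales with input too. With occupancy well above ACT1, I wouldn't expect bead background to change the comparison much.

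I also wonder whether the tag could impair Tdh3's role in silencing and misrepresent the native protein. Three myc copies are a modest addition, and the native locus preserves its promoter. To change the comparison, the tag would have to alter binding or epitope exposure at one region more than the other. Nothing here suggests that, and equal occupancy is already the premise. A silencing assay would support a later claim about native function, but this prediction doesn't depend on it.

So I expect the two normalized enrichments to be about equal, both well above 1, with mocks near 1 when normalized to their own ACT1 recovery. For illustration, if both regions recover 0.5% of input and ACT1 recovers 0.1%, both come out fivefold enriched. The 150 copies will show up only in the raw data, with the ribosomal target crossing threshold roughly seven cycles earlier in both input and immunoprecipitate.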